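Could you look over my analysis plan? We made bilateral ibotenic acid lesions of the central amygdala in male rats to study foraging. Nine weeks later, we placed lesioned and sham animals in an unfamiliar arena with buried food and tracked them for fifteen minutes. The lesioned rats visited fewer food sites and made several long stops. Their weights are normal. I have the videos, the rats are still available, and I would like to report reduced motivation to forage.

First find out whether those stops are seizures or their aftermath. The central amygdala is mostly GABAergic, so even a nonselective lesion removes inhibitory cells. In male mice, such loss can cause epilepsy within one to two months, and unfamiliar surroundings seem to provoke attacks. Whether rats share this risk is uncertain, so check directly.

1. Have a blinded colleague review the videos for facial twitching, nodding, forelimb clonus and falls, and check for unexplained deaths.
2. Most importantly, repeat the task in a new arena with synchronized video and EEG in both groups. Include several home-cage days and the transfer. Tracking alone scores a motionless seizure as a pause.
3. Inspect each stop for spikes or large discharges followed by flattening, using baseline and sham traces to set thresholds.
4. Report seizure incidence, then calculate visits per minute with and without the time from seizure onset to EEG recovery.

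A remaining deficit could still reflect chronic epilepsy. For now, report reduced foraging after the lesion, with seizures as a possible cause.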